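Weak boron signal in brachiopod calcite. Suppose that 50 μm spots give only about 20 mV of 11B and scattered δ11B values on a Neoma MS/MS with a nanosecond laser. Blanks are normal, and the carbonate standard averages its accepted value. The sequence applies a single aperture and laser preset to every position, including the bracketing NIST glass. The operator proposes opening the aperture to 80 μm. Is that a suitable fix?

Yes, opening the aperture is the right response. A wider spot causes trouble on this instrument when the carbonate beam is enlarged beyond the glass beam, which raises measured δ11B. Here, one preset controls both materials. They will move to 80 μm together and keep identical laser settings, and at that matched size means are expected to agree with reference values within uncertainty.

1. Change the aperture to 80 μm, leaving fluence and repetition rate as they are.

2. Begin a fresh bracket, so that each new shell measurement is referred to glass measured at the new size.

3. Read the 11B intensity. The spot area grows about two and a half times, which should carry the signal past roughly 40 mV. At that level, reproducibility is typically better than 1‰.

4. Keep the carbonate standard in the sequence and compare it with its accepted value as usual.

Go ahead with the brachiopods at 80 μm, and process them by normal bracketing without any added correction.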